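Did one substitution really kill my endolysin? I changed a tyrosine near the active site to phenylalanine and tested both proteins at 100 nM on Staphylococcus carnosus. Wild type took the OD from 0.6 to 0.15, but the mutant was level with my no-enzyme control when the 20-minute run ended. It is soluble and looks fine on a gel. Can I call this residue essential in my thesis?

Not yet. Impaired endolysins can lag for over an hour, then lyse rapidly and kill nearly as well as wild type. Yours may or may not, so rerun for at least three hours, longer if it is still falling.

Correct for control decay and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with high and low plateaus A1 and A2, midpoint t0 and width τ. Report lag (t0 − 2τ) separately from maximal rate ((A1 − A2)/(4τ)). If nothing happens, write "no lysis within three hours at 100 nM."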